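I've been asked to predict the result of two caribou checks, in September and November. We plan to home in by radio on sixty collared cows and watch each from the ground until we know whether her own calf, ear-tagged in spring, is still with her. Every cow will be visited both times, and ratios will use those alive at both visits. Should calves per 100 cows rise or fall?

The obvious worry is confusing grown calves with yearlings, but the ear tags settle that.

I pause over the two dates, because when the observable part of a population changes, its average can move by itself. Ratios from caribou groups spotted in autumn can rise in spite of calf deaths, possibly because mothers come late to those groups. With such data I couldn't assume that later means lower.

But that requires different cows to enter the sample. Mine are the same individuals, found by radio whether alone or in company, so regrouping cannot add any mothers.

I expect the ratio to fall, or hold steady if no calves die. I'll compare the two directly and report the drop as autumn calf loss among these cows.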